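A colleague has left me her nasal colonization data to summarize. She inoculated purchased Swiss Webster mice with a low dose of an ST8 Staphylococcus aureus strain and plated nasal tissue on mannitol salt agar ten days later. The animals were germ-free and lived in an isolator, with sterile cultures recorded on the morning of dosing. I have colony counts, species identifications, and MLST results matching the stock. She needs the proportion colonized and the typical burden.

Can I credit these colonies to her strain? That becomes doubtful when mice arrive carrying their own S. aureus. A resident can share the inoculum's sequence type and may keep it out, so an unsuccessful inoculation still gives positive plates. In that setting I would want baseline isolates and typing finer than MLST.

These mice were germ-free, though, and their cultures were sterile right up to dosing. There was no resident to confuse with the stock, and her strain was the only one introduced into the isolator. The species identification and matching sequence type are enough, and spa sequencing would not change my reading.

I'll do the ordinary summary. The proportion colonized is the number of culture-positive mice divided by the number inoculated. For each nose, I'll multiply the colony count by the dilution factor and by the ratio of total homogenate volume to plated volume. I'll plot those values on a log scale, mark the detection limit, and give the median and range as the burden of her strain.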